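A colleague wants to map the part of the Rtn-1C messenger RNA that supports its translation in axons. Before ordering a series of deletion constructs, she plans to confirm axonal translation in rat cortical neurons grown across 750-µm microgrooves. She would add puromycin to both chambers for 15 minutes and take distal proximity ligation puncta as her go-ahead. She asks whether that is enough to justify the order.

A quick go-ahead would treat protein of unresolved origin as locally made, and every deletion comparison would inherit that ambiguity. In these neurons at day 9, somatic puromycin alone produces axonal Rtn-1C puncta within her pulse time. She should restrict 1.8 µM puromycin to axons for 15 minutes, fix immediately, and compare with axons pretreated for 90 minutes with 40 nM emetine. A soma-only sister chamber, with both sides imaged in all chambers, completes the crossover check. She should order once axon-only signal exceeds background with virtually unlabelled cell bodies, and assay the constructs likewise.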